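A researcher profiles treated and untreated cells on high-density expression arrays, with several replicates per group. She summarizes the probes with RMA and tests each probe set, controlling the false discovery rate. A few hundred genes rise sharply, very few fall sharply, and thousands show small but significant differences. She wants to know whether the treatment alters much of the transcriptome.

**Question 1. What should she examine before drawing that conclusion?**

She should plot M, the difference between group means of log2 expression, against A, their average, adding a lowess curve and marking the significant genes. Most points should straddle zero at every intensity. A tilt, arch or S suggests skew left after RMA, to which lopsided responses seem prone. Unchanged genes with low variance become significant when carried along such a curve, and they can make up most of a list. A fold-change filter hides many of them, but their small p-values still make the FDR adjustment too generous for the rest.

**Question 2. Suppose her hits follow a curve. How does she remove it?**

She uses global rank-invariant set normalization. After deleting control probe sets from the log2 matrix, she has N rows. She ranks them within each array, calculates each row's rank variance over all arrays, and eliminates the (N − 5000)/4 most variable. She performs four such rounds, always re-ranking, because strong responders push unchanged genes out of position. This leaves 5,000 rows.

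Every probe set then receives a reference r, its mean across arrays with the top and bottom quarters omitted. For each array's values x, she computes M = x − r and A = (x + r)/2 and fits a lowess curve f(A) with span 0.25. Only the 5,000 enter the fit, as including responders could subtract true induction. She interpolates to all probe sets and tests x − f(A).

**Question 3. How does she judge the outcome?**

Each curve should track its invariant points, with the span widened toward 0.5 if coverage is patchy. The plots should flatten and average replicate variance should decline. She then compares the two gene lists. Support for the method is limited to simulations and Affymetrix data without known truth, so important lost hits deserve an independent assay. It also needs plenty of unchanged genes and addresses neither uniform shifts nor gene-specific batch effects.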